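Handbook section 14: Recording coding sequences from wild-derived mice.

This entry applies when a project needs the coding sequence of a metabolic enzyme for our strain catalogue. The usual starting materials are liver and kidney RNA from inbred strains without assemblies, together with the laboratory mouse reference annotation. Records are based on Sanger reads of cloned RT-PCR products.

1. Inspect the reference for repeated exons, even far upstream. Duplicated first exons can give a homozygous animal two coding sequences.
2. **Always run two non-overlapping forward primers separately on every strain.** Place both in the 5′ UTR, one beside the start codon and one farther out, with a common 3′ UTR primer. Transcripts with different UTRs can amplify so unequally that a single primer makes the scarcer one the majority. Replicates and extra colonies cannot correct that.
3. Process each organ separately and clone all band sizes, because copies may differ in expression and length.
4. Read about twelve clones per reaction, sorting by UTR and coding sequence together. Check singletons against the other primer's set, since they may be real.
5. Enter one sequence only when both sets support it and no alternative recurs beyond splice variants. Even then, a divergent copy could go undetected.
6. Otherwise, sequence the genomic locus and upstream region to identify each transcript's source, and catalogue every confirmed form.
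7. Judge predominance by 5′ RACE from a shared exon, which needs no gene-specific forward primer.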